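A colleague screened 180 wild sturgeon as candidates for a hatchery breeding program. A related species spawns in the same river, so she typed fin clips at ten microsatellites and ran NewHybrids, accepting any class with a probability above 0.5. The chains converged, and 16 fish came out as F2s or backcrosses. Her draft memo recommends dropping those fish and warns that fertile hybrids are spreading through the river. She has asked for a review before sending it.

Sent as written, the memo could announce interbreeding between species that never cross. With about ten microsatellites, NewHybrids can label roughly a tenth of pure individuals as hybrids, which would cover all 16 fish. Repeated mutation can give separate species alleles of equal length, and across so few loci, chance sharing resembles mixed ancestry. Converged chains offer no protection.

That rough rate rests on limited simulations of one species pair, and stricter cutoffs may do better, so she needs her own estimate. The second step below matters most.

1. Obtain pure references of both species, from nearby and distant rivers.
2. Simulate parentals, F1s, F2s and backcrosses from them, and analyze these with the original settings. Let f be the fraction of parentals called hybrids. If 16 lies within the uncertainty of 180 × f, the screen has not established that hybrids exist.
3. Run Structure with K = 2 and compare fish by fish. Calls made only by NewHybrids remain unresolved, because Structure can miss real hybrids.
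4. Repeat the analysis with and without references, and on subsets of fish. Distrust labels that change.
5. Type the suspects and references at thousands of SNPs. Recent hybrids should show mixed ancestry and lie between the species on the principal component separating them.
6. To distinguish current from old exchange, calculate D = (ABBA − BABA)/(ABBA + BABA), ordering populations as distant species A, local A, local B and an outgroup. Test significance with a block jackknife. Ongoing local gene flow predicts positive D, while similar sharing near and far suggests older exchange or none. Mismatched mitochondria alone would not show current crossing.

For now, the memo should say "putative hybrids" and make no claim about fertility or incomplete isolation. If SNPs reveal no admixture despite shared spawning grounds, the evidence favors strong isolation.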